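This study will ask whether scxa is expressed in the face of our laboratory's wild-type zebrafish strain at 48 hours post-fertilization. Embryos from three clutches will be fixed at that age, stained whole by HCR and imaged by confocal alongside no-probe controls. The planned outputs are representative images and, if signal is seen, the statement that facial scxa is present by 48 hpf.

The analysis will use the whole embryos directly. Fresh-frozen sections become important when a blank stage is used to date or order weak facial transcripts, since whole mounts miss the low facial Scx of E11.5 mice. Our statement concerns presence alone, and whole-embryo HCR with confocal imaging detects facial scxa at 48 hpf. Any undetected earlier expression would leave that statement true.

We will therefore score an embryo as positive when its facial signal exceeds the no-probe controls at matched settings, and report positive staining as expression present by 48 hpf.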